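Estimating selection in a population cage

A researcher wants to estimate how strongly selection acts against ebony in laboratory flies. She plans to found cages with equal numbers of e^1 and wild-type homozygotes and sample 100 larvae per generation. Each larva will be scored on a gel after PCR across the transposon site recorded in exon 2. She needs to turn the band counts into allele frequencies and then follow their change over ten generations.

Each larva contributes two chromosomes, and each chromosome yields a product determined by the DNA between the primers. Let the wild-type length be L. An insertion of length I gives L + I, or no product if that is too long.

However, e^1 chromosomes can give approximately L at the annotated site. All three genotypes then look identical, and the estimated mutant frequency is zero whatever selection does. A transposon primer cannot remove that band, so homozygotes would still be miscalled. Laboratories have had mixed results, so test dark homozygous adults before founding cages. A band at L disqualifies the assay.

A confirmed deletion restores the length difference. The e^11 allele lacks about 500 bp and has no detectable Ebony protein, although its mRNA is elevated. Outcross it for about six generations, locate the deletion, and place primers outside both breakpoints. With L = 900, mutants give about 400 bp and heterozygotes give both bands. Verify this in known heterozygous larvae, because the shorter product can dominate.

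Among N larvae, with M showing only the short band and H showing both, the mutant frequency is q = (2M + H)/(2N). Track q across generations to estimate selection against e^11.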